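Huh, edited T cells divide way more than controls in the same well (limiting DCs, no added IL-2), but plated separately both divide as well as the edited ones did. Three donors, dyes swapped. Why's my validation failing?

Your validation probably isn't failing. The pattern suggests that edited cells compete better for something scarce, an advantage that disappears when all their neighbors are equally good. Controls sharing a well aren't a fixed baseline, and since yours divide well alone, the gap probably comes mostly from their being held back. Three donors and a dye swap make a labeling artifact unlikely.

My first bet is IL-2 capture, followed by competition for DC access. Active suppression by the edited cells is less likely.

Run mixed and separate wells side by side at the same total T cell and DC numbers, since doubling density in the mix would muddy things. Add IL-2 at 50 to 100 IU/mL to one set and about five times more DCs to another. Rescue of controls by IL-2 points toward cytokine competition, while rescue only by DCs favors access. The two overlap because more stimulation also yields more IL-2, so check CD25 and pSTAT5 in unsupplemented wells at 24 to 48 hours. Controls with normal early CD69 but weak pSTAT5 are probably seeing antigen and losing out on IL-2. If neither rescues, use a transwell with DCs on both sides to look for a soluble inhibitor.

For the validation itself, titrate edited to control cells at 1:9, 1:1 and 9:1, alongside matched control-versus-control mixes. Within each donor, compare each population's fraction of highly divided cells with its counterpart's in the control mix, since a ratio can't show which side moved. Control division falling as the edited share rises would support reporting a competitive advantage. Only say the edit increases division under competition if edited cells also beat their counterparts in the control mix.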